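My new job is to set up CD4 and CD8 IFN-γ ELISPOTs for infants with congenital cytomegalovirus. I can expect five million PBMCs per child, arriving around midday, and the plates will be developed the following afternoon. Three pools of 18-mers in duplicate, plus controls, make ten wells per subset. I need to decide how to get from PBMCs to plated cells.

Both populations are wanted, and there is nothing to spare. In that position, any separation with a discarded side spends cells I need elsewhere. Two depletions would leave five wells per subset at 500,000 starting PBMCs each, which means losing my duplicates.

Can either subset be used straight off the magnet? CD8 cells can. They come out about level with CD4-depleted PBMCs, probably because they serve as each other's presenting cells. For CD4 cells, the little evidence available points to a threefold loss.

I'll therefore separate everything once with anti-CD8 Dynabeads, bring each fraction to 1 ml, and plate 100 µl per well, leaving the beads on. The CD8 wells need 3.3 µg/ml per peptide. That dose may itself cut CD4 counts to a third, for reasons unknown, so the unbound cells get 0.33 µg/ml. I'll confirm both doses in adult responders before using any infant blood.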